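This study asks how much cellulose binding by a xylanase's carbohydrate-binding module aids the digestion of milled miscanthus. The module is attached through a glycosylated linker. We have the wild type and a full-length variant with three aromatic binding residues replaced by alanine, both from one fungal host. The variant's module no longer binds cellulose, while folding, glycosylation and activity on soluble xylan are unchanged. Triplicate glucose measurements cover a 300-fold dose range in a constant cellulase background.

**Choice of control.** We will compare the two existing proteins directly. An extra control is warranted when deleting a module leaves a glycosylated linker with a free end, since that tail can depress performance on biomass and overstate the module's value. Support for this effect is uneven, and readers working with deletions should test truncations both with and without the linker. Our variant deletes nothing. Its linker lies between the same two domains as in the wild type, so no exposed tail enters the comparison.

**Primary estimate.** We will plot glucose at the fixed endpoint against moles of xylanase per gram of biomass. At three yields within the rising portions of both curves, we will interpolate the required doses and calculate D(variant)/D(wild type).

**Quality checks.** We will confirm on a gel that both stocks remain intact. Confidence intervals will reflect replicate variation and curve fitting, and we will not extrapolate to unreached yields.

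**Interpretation.** A ratio clearly above one will be reported as the benefit of the module's binding function for this substrate, cellulase mixture and solids loading.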